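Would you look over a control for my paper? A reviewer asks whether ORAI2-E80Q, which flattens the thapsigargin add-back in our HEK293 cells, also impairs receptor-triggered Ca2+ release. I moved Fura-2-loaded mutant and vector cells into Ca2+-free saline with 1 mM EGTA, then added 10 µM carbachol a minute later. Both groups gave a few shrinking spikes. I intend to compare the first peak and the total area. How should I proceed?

Spikes in cells carrying a pore mutant need careful interpretation when the bath contains Ca2+, since entry too slight to appear in an add-back may keep topping up the stores. Your bath was Ca2+-free and contained EGTA. Even an incompletely blocked channel had essentially no Ca2+ to admit, so these spikes reflect internal release and your comparison is suitable.

Subtract background, calculate the 340/380 ratio and take each cell's baseline just before carbachol. Measure the first peak above that baseline as your main outcome. Integrate the signal over one fixed window, long enough to include the rundown in both groups, as a supporting measure. Area also depends on clearance, so give it less weight. Report the fraction of cells that gave any spike as well.

Average by coverslip, then compare groups across independent transfections and give the difference with its confidence interval. If that interval excludes a reduction large enough to matter, tell the reviewer that the mutant does not appreciably impair carbachol-evoked release under these conditions.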